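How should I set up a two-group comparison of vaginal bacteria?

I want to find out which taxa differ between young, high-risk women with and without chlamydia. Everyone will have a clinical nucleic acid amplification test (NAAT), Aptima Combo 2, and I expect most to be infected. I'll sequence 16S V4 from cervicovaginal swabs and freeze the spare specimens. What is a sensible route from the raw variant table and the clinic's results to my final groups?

Most people would split the women by NAAT result and delete any chlamydial reads among the negatives as cross-talk, since the NAAT is the more sensitive test. Don't do that. In this population, those reads can reveal Chlamydia trachomatis DNA that the NAAT missed. Roughly one negative woman in ten can end up changing groups, though only a few cases underlie that figure.

Drop equivocal NAAT results, then assign variants with RDP trainset 18. The reference matters, because vSpeciateDB does not assign C. trachomatis confidently. List every NAAT-negative woman who has chlamydial reads, extract DNA from her reserved cervical or endometrial swab eluate, and run chlamydial 16S rDNA qPCR in triplicate. Using a separate specimen is the essential part, because reads straying between libraries cannot turn another swab positive.

Leave NAAT-positive women where they are, with or without reads. Women whom qPCR does not confirm keep their negative label, with the discrepancy noted. Move every confirmed woman into the positive group before you compare taxa.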